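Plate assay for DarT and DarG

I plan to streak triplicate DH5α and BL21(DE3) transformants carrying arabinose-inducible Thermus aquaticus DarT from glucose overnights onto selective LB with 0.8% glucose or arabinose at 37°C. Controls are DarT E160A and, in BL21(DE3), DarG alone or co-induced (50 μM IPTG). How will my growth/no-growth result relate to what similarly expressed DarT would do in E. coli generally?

Let's start with what DarT does. It uses NAD+ to ADP-ribosylate thymidines in short motifs in single-stranded DNA, obstructing replication. Every growing E. coli supplies both substrates, so we have good reason to expect a general effect.

Could our hosts exaggerate it? DH5α carries recA1 and copes poorly with DNA damage. E160A doesn't cancel that weakness, because an inactive enzyme makes no lesions to expose it. But BL21(DE3) has functional RecA and belongs to the B lineage, whereas DH5α is K-12. BL21's own peculiarities, including its lack of Lon and OmpT proteases, aren't shared by DH5α. For inhibition in both to mislead us, we would need different defects each to turn a tolerated protein into one that stops growth. Shifts in the dose required are much more plausible.

What else differs between our plates? Swapping glucose for arabinose changes metabolism and adds the burden of making protein. Here the cancellation does hold, since E160A sees the same sugar in the same host and makes nearly the same protein. Both strains can consume arabinose, but 0.8% is ample to induce a fresh streak. Co-inducing DarG could reduce DarT production by competing for resources, although at 50 μM IPTG that is a less likely explanation for full rescue than DarG's antitoxin activity.

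We should therefore expect growth on glucose, little or none with induced wild-type DarT in either strain, and growth with E160A, DarG alone and DarT plus DarG. That pattern should be a good qualitative guide to similarly expressed DarT in E. coli generally, showing activity-dependent growth inhibition that DarG counteracts. The exact threshold may vary among strains, and an empty streak won't tell us whether cells died or merely stopped dividing.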